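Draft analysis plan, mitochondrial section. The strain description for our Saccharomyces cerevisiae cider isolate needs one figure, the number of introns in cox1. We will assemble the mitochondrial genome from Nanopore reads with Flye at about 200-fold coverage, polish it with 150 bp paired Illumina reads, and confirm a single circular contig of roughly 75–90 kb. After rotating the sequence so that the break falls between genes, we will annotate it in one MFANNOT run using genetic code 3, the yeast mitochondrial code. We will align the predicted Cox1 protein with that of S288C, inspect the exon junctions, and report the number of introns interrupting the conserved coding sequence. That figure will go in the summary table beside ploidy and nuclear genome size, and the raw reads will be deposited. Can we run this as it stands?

My first question is whether your isolate falls outside what these tools handle well. MFANNOT was built with intron-rich organelle genomes, including fungal ones, in mind, and code 3 is the right code for S. cerevisiae. Coming from cider changes neither of those things.

The reference deserves a thought, because cox1 intron content varies among strains, and yours may lack some S288C introns or carry others. That would matter if you were transferring the S288C gene model. You are comparing proteins, though, and the spliced Cox1 sequence is highly conserved whichever introns are present. An annotator can miss a very short exon and merge two introns, or extend an exon into an intron-encoded maturase, but those errors would leave a gap or an insertion in the alignment, which your junction inspection should expose. Counting interruptions of the conserved coding sequence also keeps you from counting intronic reading frames as extra introns.

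Could the assembly mislead you? Yeast mitochondrial DNA is very AT-rich, and Nanopore homopolymer errors can create false frameshifts. But you have 200-fold coverage and Illumina polishing, and the exons are less extreme in composition than the intergenic regions. A leftover frameshift would also show in the protein. Long reads should span the repeats that might otherwise collapse, while your size and circularity checks guard against a grossly duplicated contig or a large petite deletion. The remaining way to split cox1 artificially is to open the circle inside it, and your rotation takes care of that.

I can't find a likely route to a wrong count that the plan doesn't already cover, and I'm confident it will give you a sound figure for the table. Yes, run it as it stands.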